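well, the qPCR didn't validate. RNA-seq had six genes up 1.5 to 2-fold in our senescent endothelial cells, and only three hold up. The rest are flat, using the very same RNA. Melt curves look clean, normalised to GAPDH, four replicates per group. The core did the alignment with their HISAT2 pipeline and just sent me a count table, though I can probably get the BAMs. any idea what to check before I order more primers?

I'd check GAPDH first. It can shift in senescence, and a 1.5-fold change is only 0.6 cycles, so a modest rise in your reference could flatten the weaker hits. In order, I'd work through these:

1. Look at GAPDH in the normalised counts and compare its raw Cq between groups at equal input. If even the three successful genes show smaller changes by qPCR, the reference is especially suspect. Renormalise to the geometric mean of two or three genes that are stable in your data, ideally ones you already have primers for.
2. Check whether flat really means inconclusive. With four replicates, 0.6 cycles is easy to miss, so see whether the qPCR confidence interval includes the sequencing estimate. Run a dilution series too, aiming for 90 to 110% efficiency, and a no-RT control, since clean melts establish neither efficiency nor freedom from genomic DNA.
3. Plot each sample's counts for the failures. Low counts, one influential replicate or a marginal adjusted p-value would make the original hit doubtful. Use DESeq2 or edgeR on raw counts if you haven't already.
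4. Get the BAMs and compare coverage with your primer positions in IGV. Gene counts pool isoforms, so your amplicon may miss the one that changes. This, or poor efficiency, would justify new primers.
5. While there, look for reads from paralogues or pseudogenes, indicated by patchy coverage, recurrent mismatches or low mapping quality. Ask the core how they handled multimappers and strandedness, and recount with unique reads and the correct strand if needed.

Start with the count table and existing Cq values, which should take about an hour. If both assays look sound and still disagree, treat those three as unconfirmed. For any that matter to your story, use an independent senescence induction with more replicates or digital PCR, which also gives you biological validation that reusing the same RNA cannot.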